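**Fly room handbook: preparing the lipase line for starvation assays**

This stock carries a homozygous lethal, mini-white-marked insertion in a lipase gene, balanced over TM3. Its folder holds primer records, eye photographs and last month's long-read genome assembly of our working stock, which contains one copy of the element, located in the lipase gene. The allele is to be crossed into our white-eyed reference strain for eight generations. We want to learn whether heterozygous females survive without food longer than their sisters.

Follow this allele by eye colour in the ordinary way. Separate, genotyped lines for every shade are needed when a stock might conceal a second insertion. The two can then recombine apart, both may be homozygous lethal, and the wanted one may be the paler. Our assembly shows a single copy at the right site, so there is nothing to separate.

1. Cross the stock to the reference strain and collect pigmented virgin daughters without TM3. Using unbalanced females allows recombination to replace the old background.
2. Mate several pigmented virgins to reference males in each generation. They can be pooled, because all their pigment comes from the same insertion. Some variation with age and sex is normal.
3. After generation eight, run the routine junction PCR to catch any vial mix-up.
4. Measure lipase mRNA in replicate samples. Accept that it may fall by less than half, because transcript levels need not track gene dose exactly.
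5. Starve carriers alongside their white-eyed sisters, who share their background and rearing conditions.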